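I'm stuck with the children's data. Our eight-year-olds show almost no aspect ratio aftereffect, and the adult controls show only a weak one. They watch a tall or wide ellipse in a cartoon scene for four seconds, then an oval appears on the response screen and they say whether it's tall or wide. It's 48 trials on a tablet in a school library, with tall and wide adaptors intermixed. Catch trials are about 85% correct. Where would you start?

I'd start with the switch to the response screen. The weak adult effect points to the procedure, and shape aftereffects are strongest when a brief test follows promptly in the same place. I'd work through these in order.

1. The test may come too late, in the wrong place or for too long. Keep the scene unchanged, remove the adaptor for about 200 ms, flash the oval at the same location for 200 to 300 ms, and only then show the buttons.

2. Intermixing tall and wide prevents adaptation from building across trials. Use two counterbalanced blocks of 24, each with 20 to 30 seconds of initial adaptation and your four seconds as top-ups. Put a few minutes' break between them.

3. The children may be looking around the cartoon. Simplify it, make the ellipse bold and clearly elongated, around 2:1, and have them watch for an occasional sparkle at its center.

4. The test ovals may be too easy, since only nearly circular ones will change category. Try a circle and ovals 4% and 8% taller or wider, widening the range if the children's responses stay near chance.

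5. Lapses are probably diluting the effect. If your catch trials are obvious, 85% correct suggests guessing on about 30% of trials, which would weaken an effect but not erase it. Add practice with feedback on obvious shapes, use picture buttons, and start each trial only when the child is looking.

The quickest check is to run four or five adults on the current version and one with the first three changes. If the effect grows clearly, pilot it with a few children. If not, try plain ellipses on gray, check the response coding, and add the scene back once that works.

Put the tablet on a stand, square to the child's gaze and away from glare, because viewing it at a slant foreshortens the ovals. I wouldn't conclude anything about development until the adult effect is solid.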